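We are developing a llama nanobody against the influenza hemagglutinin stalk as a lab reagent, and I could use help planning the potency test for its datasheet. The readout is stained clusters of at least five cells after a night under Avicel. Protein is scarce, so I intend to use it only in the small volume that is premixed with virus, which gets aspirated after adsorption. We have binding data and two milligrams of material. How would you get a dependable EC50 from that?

Budget protein for the overlay first. Stalk binders can stop infected cells from seeding clusters, so aspirating yours away could understate its potency severalfold or more. Support for this comes from a single antibody, so check your nanobody in triplicate with three schedules: present throughout, overlay only, and premix only. Use full final concentrations in the treated overlays, and take the premix-only series to about 100 times the expected EC50. Divide each EC50 by the present-throughout value. If overlay-only gives about one, drop the premix. Print the schedule on the datasheet.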